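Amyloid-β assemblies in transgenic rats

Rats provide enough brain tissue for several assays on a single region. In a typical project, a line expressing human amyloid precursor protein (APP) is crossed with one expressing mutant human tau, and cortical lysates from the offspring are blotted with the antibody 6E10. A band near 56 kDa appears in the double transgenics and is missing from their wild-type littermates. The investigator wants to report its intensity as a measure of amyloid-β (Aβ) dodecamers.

Before naming this band, run lysate from tau-only littermates beside it, matching age, region and extraction. Wild-type rats lack both transgenes, so they cannot show which one is responsible. Mouse brain expressing mutant human tau without human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction with tau. That evidence is slight, so rats need their own test. Confirm on a human tau blot that the control contains at least as much tau as the samples. If it shows the band, withhold the matching signal from Aβ totals until identified.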